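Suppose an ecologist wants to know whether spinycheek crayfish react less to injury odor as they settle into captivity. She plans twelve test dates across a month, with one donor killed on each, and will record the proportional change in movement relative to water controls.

Each day's result is roughly time effect + donor effect + noise. Both effects change together, so they cannot be separated. Pooling three donors makes the donor term constant with a quarter of the animals, provided potency lasts. Northern crayfish wound rinse lasts about a month frozen, even when subsequently diluted to one donor per 10 L. Therefore, pool 100 mL of rinse per donor, immediately freeze daily aliquots at −20°C, and dilute tenfold after thawing. Findings vary between labs and this species differs, so first compare fresh rinse, month-old frozen rinse and water, because decay would mimic settling in.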